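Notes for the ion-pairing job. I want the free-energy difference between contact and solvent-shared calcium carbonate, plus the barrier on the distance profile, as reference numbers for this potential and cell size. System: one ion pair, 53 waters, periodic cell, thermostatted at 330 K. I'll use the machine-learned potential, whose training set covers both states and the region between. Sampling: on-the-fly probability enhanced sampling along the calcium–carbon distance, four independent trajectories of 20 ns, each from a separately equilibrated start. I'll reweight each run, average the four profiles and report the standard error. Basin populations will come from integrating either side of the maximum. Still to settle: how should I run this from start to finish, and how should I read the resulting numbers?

Let's imagine that our four profiles agree and are all wrong. The shared step would be biasing distance alone: if we pushed the ions together faster than water could leave calcium, every run might carry the same lag. For that to matter, solvent relaxation would have to take a sizeable fraction of a run. Calcium exchanges water in roughly tens to hundreds of picoseconds, against our 20 ns, and this bias becomes nearly static as it converges. Persistent lag is therefore unlikely once we discard the early transient.

Could the cell mislead us? It is roughly 12 Å across, so periodic images affect the profile, but that is part of the reference we have defined. We only need to keep the analysis below half the box length, where spherical shells remain complete.

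So we equilibrate each start at 330 K in the same fixed volume, set the bias barrier parameter comfortably above the expected barrier, perhaps 30 to 40 kJ/mol, and put an upper wall near half the box length. We run for 20 ns, discard the period when the bias is changing quickly, and confirm many round trips through the bidentate, monodentate and solvent-shared states. We then reweight each run, normalise the profiles over the same range and average them.

For each run, we integrate the reweighted probability on either side of the maximum separating contact from solvent-shared, counting both binding modes as contact and using a stated outer cutoff inside the wall. The difference is −RT ln(Pcontact/Pshared), with RT = 2.74 kJ/mol, so negative values favour contact. That probability already contains the r² volume factor. We read the barrier from each adjacent minimum, stating whether the plotted profile has that factor removed, and report means with standard errors across the four runs. The plan should give sound reference values for this potential, cell and temperature, with the barrier understood as a property of the distance profile.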